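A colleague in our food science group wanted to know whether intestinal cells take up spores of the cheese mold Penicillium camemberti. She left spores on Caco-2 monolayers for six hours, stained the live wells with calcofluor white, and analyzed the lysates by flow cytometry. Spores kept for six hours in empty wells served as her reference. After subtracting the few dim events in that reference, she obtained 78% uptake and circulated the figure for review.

Counting dim spores as engulfed is common practice, but it assumes that spores lying on cells stain as brightly as spores grown alone. That assumption can fail badly. Airway epithelium can leave Aspergillus conidia faintly stained without ingesting them, possibly by stalling germination, and uptake then appears several times too high. Whether intestinal cells do this to Penicillium is uncertain, but her reference wells cannot reveal it. Subtracting their background leaves any such error intact.

I recommend that she establish where the spores physically sit.

She should stain the whole spore suspension before adding it, confirm that the spores are easy to see, and use the same serum concentration throughout, since serum also reduces calcofluor staining. At six hours, and at an early time when entry should be negligible, she should fix the monolayers and apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to show the host membranes.

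The decisive step is to record confocal z-stacks from above the cells to below them and examine each spore in side views. Only a spore wholly within the cell outline is internal. One focal plane would overcount spores settled on the surface.

She should tally 100–200 cell-associated spores in each of three wells and perform the experiment three times independently. Her result is then 100 × internal / (internal + surface-bound), which describes the spores remaining after washing and says nothing about the fraction of the original dose. Parallel macrophage wells will show whether she can recognize real engulfment.

She can also add calcofluor to a live coculture of unlabeled spores and see whether the exposed ones are bright. If they are, and flow gives two distinct populations that match the imaging at both times, she can return to the faster assay. Until then, her 78% describes only dim spores.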